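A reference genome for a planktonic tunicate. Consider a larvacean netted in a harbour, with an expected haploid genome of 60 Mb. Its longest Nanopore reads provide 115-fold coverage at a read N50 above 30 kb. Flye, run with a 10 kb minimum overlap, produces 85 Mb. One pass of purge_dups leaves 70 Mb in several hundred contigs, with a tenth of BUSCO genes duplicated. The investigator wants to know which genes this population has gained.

A gene count made now would mistake surviving alleles for new genes. Divergent haplotypes have been assembled twice, and the resulting graph forks have also cut contigs short. Further purging addresses only the duplication.

The remedy is to use the flagged allelic contigs, called haplotigs, as a read filter. Align reads to the entire 85 Mb draft with LAST and last-split, exclude those assigned to haplotigs, and give all remaining reads to Flye for a new assembly. Fewer forks allow longer contigs. Apply the same treatment to each successive assembly until purge_dups reports no haplotigs, revising its cutoffs as filtered regions fall to half coverage.

Contiguity typically improves early and may later decline. The assembly to polish is therefore whichever best combines high N50 with low BUSCO duplication while preserving completeness. Fast-evolving animals may score only about 65% complete even when well assembled, so compare with the draft and relatives.

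The outcome is a mosaic of both haplotypes. Its advantage over scaffolding is unmeasured, and gains should be checked against the 70 Mb version.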